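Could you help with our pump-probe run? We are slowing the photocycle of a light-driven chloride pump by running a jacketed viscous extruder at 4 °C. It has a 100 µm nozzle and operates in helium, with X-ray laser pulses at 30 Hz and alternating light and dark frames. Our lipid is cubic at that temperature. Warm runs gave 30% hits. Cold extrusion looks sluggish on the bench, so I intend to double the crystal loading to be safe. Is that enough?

Keep your present loading until you have run a cold pilot. Stiff cubic phase can leave the nozzle wider and collect in blobs under the X-rays, so cooling alone may as much as double your hits. Extra crystals could then add mostly overlaps.

1. Record the stream at both temperatures with X-rays firing, since the bench understates the change. Average several dozen widths each and take the cold-to-warm ratio, r.

2. Your warm occupancy is −ln(0.70), or 0.36 crystals per shot. Forecast cold hits as H = 1 − exp(−0.36r). If r were 2, that would be about 50%.

3. Replace the forecast with the pilot value. The evidence is narrow, and your nozzle may behave differently.

4. Expect roughly −(1 − H)ln(1 − H)/H of hits to index, or about 70% at 50% hits. That still beats your warm output. Single-crystal yield tops out near 63% hits.

5. Schedule light and dark data by indexed frames per shot, and try multi-lattice indexing on overlaps.

Also recheck excitation, because the pump light must penetrate any thicker stream.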